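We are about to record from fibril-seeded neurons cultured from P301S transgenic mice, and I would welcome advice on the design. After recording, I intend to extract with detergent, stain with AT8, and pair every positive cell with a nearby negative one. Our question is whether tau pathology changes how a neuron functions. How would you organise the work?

Add unseeded P301S cultures and check whether your negative neighbours function like them. Extraction can conceal widespread seed-induced staining, so both cells in a pair could be affected.

Findings differ among labs, so first try AT8 on unextracted seeded and unseeded coverslips. If it tells them apart, leave recorded coverslips unextracted and score three groups blind: inclusions, early pathology (diffuse or punctate signal above unseeded levels), and apparently unaffected. If staining is high regardless of seeding, score only the presence or absence of inclusions, using MC1, pFTAA or extraction.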